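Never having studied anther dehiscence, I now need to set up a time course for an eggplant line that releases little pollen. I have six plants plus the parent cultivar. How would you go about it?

I'd stage flowers by days before and after opening and compare the line with its parent, first asking whether the pollen is missing or just trapped. Eggplant anthers open by pores at the tip and need vibration to shed, so even normal flowers may not look dusty.

1. Grow both side by side, ideally with six parent plants, at about 25 to 28 °C by day and 18 to 20 °C at night. Heat and cold both spoil pollen.
2. Tag five or so young buds per plant and record their length daily until opening, which lets you stage later buds by size. Use the main flower of each cluster, since secondary ones are more variable.
3. Sample at four, two and one days before opening, on opening day, and one and two days after. Aim for two or three flowers per stage per plant over several weeks, always at the same morning hour, and remove fruit to keep flowers coming.
4. Photograph the anther tips under a dissecting microscope straight away, since drying opens them, and score the proportion with open pores.
5. Buzz each flower over a tube for five seconds with an electric toothbrush and count the released grains in a haemocytometer. Crush the anthers in a known volume to count what remains, and check some with Alexander stain.
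6. Before buzzing, put one anther per flower into FAA fixative overnight, then store it in 70% ethanol for possible sectioning.

Run opening-day flowers first as a pilot. Plenty of good pollen behind closed or late pores means a dehiscence defect, so section near the tip and examine the stomium and wall thickenings. If you use phloroglucinol, check lignin autofluorescence too, since the stain mainly detects coniferaldehyde residues and weak colour alone doesn't show that lignin is missing or opening is impaired. Scant or aborted pollen means an earlier failure, so extend sampling back to meiosis. Open pores with good pollen retained suggest clumping or a persistent septum. For statistics, treat each plant as one replicate.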